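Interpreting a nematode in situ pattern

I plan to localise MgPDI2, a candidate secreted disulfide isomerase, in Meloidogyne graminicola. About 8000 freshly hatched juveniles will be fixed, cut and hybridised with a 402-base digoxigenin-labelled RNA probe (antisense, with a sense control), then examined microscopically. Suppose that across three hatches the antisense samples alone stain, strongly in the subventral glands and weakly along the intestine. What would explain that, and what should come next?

An antisense probe pairs with the transcript, while the sense probe experiences the same tissue and detection chemistry without that target. Could the staining, especially in the gut, be sticky probe or endogenous enzyme activity? Either should also appear in the sense samples, and those are blank across three hatches, so general background is a poor explanation.

The subventral glands are active secretory cells in infective juveniles and supply proteins released through the stylet during invasion. Weaker intestinal expression is also reasonable, since disulfide isomerases help fold proteins in the endoplasmic reticulum.

The best explanation is therefore that MgPDI2 is transcribed strongly in the subventral glands and at a lower level in the intestine. This supports its candidacy as an effector, although locating RNA does not establish that the protein is secreted. Next, use a specific antibody to look for it in stylet secretions and infected rice roots, measure expression across life stages by RT-qPCR, and test whether RNAi knockdown reduces infection.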